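A stock chosen for one convenience brings other traits along, and the experiment gets credit for them. The Bacillus production strain WB800 has old vector DNA in its chromosome, so a PCR for plasmid backbone can announce a transformation that never occurred.

My other reading concerns Vibrio fischeri, made less sticky by deleting a polysaccharide gene. For unknown reasons, a regulator then appears to repress a promoter that it barely affects in intact cells. Both backgrounds pass for blank until someone checks.

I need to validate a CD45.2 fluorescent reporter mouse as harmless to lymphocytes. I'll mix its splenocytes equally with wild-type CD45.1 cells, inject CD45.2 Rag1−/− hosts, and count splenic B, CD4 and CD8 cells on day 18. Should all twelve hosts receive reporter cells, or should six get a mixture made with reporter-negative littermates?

My supposed blank is the competitor, and anything it does unaided will be charged to the reporter. In these hosts, wild-type CD45.1 CD8 cells can finish two- to tenfold ahead of wild-type CD45.2 cells while CD4 and B cells stay even. Nobody knows why. I could discard a good reporter as toxic to CD8 cells.

So I'll split the hosts, matching competitor, sex, dose and harvest day. For each lineage I'll divide the final CD45.2/CD45.1 ratio by the input ratio, take log2, and subtract the littermate mean from the reporter mean. Only that difference can be assigned to the allele, however level the other lineages look.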